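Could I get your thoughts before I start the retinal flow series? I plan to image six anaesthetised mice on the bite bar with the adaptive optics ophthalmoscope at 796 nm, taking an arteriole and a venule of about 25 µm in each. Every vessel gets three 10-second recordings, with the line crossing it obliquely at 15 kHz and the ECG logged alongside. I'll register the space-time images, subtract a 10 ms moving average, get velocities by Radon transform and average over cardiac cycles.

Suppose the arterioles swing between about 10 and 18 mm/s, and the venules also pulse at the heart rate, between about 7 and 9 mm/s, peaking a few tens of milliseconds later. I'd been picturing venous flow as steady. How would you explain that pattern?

With both vessels beating at the heart rate, my first thought is cardiac eye motion, since anything locked to the ECG survives cycle averaging. But to fake a swing of ±1 mm/s at around 6 Hz, the retina would have to move roughly 25 µm each way, a whole vessel diameter. Heartbeat motion in an anaesthetised mouse on a bite bar should be far smaller, and you're registering the images as well. So I'd read the venous pulse as real.

Steady venous flow is only an approximation. The resistance and compliance of the small vessels smooth and delay the arterial pulse, but the retinal circuit is short and the mouse heart is fast, and some pulse can still emerge. The beat-to-beat change in intraocular pressure may also contribute by squeezing the veins.

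Your numbers fit that well. Taking midpoints as means, the pulsatility index falls from about 8/14, or 0.57, to 2/8, or 0.25. The lag reflects pressure transmission through compliant vessels, which is much quicker than the cells' own journey. You'd be seeing a damped, delayed cardiac pulse.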